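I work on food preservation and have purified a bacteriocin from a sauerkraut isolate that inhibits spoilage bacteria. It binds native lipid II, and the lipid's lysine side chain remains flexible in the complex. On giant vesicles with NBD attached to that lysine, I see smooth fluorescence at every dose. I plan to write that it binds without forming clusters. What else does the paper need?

That conclusion needs a second label position. A ligand can hold the stem's backbone while the lysine side chain moves freely, and a dye there may still prevent binding or assembly. The evidence for this is limited, so test it directly by moving the dye to the tip of the tail.

1. Phosphorylate omega-azido undecaprenol, then make azido-lipid II using MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc.
2. Combine 0.1 mM product with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Leave it overnight in darkness at room temperature.
3. Purify on DEAE cellulose and quantify by phosphate assay.
4. Repeat your imaging at about 0.4 mol% probe, including untreated vesicles.
5. Look for assemblies without dye, using atomic force microscopy on bilayers with 1 mol% native lipid II and with none.

Also compare binding to both probes and the native lipid, remembering that intact binding does not guarantee intact assembly. Keep your sentence only if the tail probe and the dye-free test are negative too.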